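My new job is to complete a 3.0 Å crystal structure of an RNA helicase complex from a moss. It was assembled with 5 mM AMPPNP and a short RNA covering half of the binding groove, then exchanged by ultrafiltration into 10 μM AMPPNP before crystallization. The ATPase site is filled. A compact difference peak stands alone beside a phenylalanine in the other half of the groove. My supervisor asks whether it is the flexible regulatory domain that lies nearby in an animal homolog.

I should draw my candidates from the whole history of the sample. The uncovered half of the groove is built to bind bases and phosphates, and it was bathed in 5 mM AMPPNP. Ultrafiltration leaves some old solution behind, and bound nucleotide travels with the protein. Using C ≈ C_buffer + f × C_assembly, a carried-over volume fraction of 0.01 would give 60 μM. With no measured affinity, I cannot argue that the groove emptied.

I will size the peak against the AMPPNP in the ATPase site. If it is comparable and joins no chain, a second AMPPNP is my first model. Its base should stack on the phenylalanine, with phosphates near basic side chains or magnesium. I will compare ions, crystallization additives and cryoprotectant using omit maps and refinement. The regulatory domain would need much more density and evidence that moss conserves it.

A convincing fit gets reported as consistent with AMPPNP, probably introduced during assembly at 5 mM, with no regulatory claim. An unclear peak stays unmodeled. I do not know how often this happens, so crystals prepared with a different nucleotide would be my check.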